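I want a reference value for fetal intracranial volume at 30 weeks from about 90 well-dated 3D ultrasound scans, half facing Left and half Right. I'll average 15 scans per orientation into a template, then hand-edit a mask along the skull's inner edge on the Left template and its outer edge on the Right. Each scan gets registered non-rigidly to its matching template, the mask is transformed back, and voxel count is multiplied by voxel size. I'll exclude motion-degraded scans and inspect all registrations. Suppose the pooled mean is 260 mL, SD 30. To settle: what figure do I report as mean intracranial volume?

Let's follow what each step does to the volume. Averaging blurs the skull edge, and registration adds some boundary error, but inspection should catch gross failures. Excluding motion-degraded scans should barely select for head size, and voxel counting just measures whatever the mask encloses.

The hand-editing does more. Our Left mask encloses the cranial cavity, while our Right mask encloses cavity plus bone. Registration carries that difference into every scan, and each will still look well aligned.

Is the shell big enough to matter? If we draw a 260 mL sphere, its radius is about 4 cm and its surface about 200 cm². Each millimetre therefore adds about 20 mL. With an apparent skull thickness of roughly 1.5 to 2.5 mm, Right volumes run 30 to 50 mL high. That raises the pooled mean by 15 to 25 mL, against a standard error near 3 mL, and also inflates the SD.

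So we shouldn't report 260 mL. The true mean is probably around 240 mL, but that is only a rough estimate. We should redraw the Right mask on the inner edge, propagate it through the existing transforms, check that the orientations agree, and report the recalculated mean and SD. Meanwhile, the Left-only mean is our defensible figure.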